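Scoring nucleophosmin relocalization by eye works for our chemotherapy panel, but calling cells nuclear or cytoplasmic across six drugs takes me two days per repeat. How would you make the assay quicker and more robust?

I'd switch to automated imaging in 96-well plates and let CellProfiler do the scoring. Segment nuclei on DAPI, draw a cytoplasmic ring around each, and measure the background-subtracted cytoplasmic/nuclear ratio in about 500 cells per well, in triplicate at 20x with fixed exposures.

Also measure the coefficient of variation of nuclear NPM1 intensity. Many drugs move it from nucleoli into nucleoplasm, which nuclear versus cytoplasmic calls miss.

Put vehicle and a nucleolar stress control (5 to 10 nM actinomycin D for four hours) on every plate. Count condensed or fragmented nuclei separately, since dying cells leak, and use a far-red secondary if your panel includes doxorubicin, which fluoresces. Release can be selective with one drug and general with another, so co-stain an unrelated soluble nuclear protein under all six. Where both turn cytoplasmic, the shift isn't specific to NPM1.

Check the pipeline against a repeat you've already scored, then lock the settings. Each run should need under an hour of hands-on analysis.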